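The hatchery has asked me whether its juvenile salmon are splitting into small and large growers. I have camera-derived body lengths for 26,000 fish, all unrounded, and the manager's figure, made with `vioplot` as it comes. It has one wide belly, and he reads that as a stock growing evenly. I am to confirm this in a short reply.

I can't confirm it from that picture. Two equally numerous growth groups, around 2.5 within-group standard deviations apart, can come out of default `vioplot` as one belly, probably through oversmoothing. Measuring so many fish doesn't rule that out. I'll run `diptest::dip.test(lengths)` and view the lengths again with `DataVisualizations::MDplot`. Given a small p-value and a clear valley, I'll tell him there is more than one size mode. Failing that, I'll say only that I found no evidence of multimodality, since closer or unequal groups could escape both checks.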